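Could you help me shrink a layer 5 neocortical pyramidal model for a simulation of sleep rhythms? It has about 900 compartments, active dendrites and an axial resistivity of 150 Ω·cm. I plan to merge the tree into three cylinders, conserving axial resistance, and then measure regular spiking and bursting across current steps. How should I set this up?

Merging shortens dendrites, and pyramidal models can lose bursting when dendrites are too short or too long. Compare every firing mode with the original.

If one disappears, try a long, thin, active compartment between soma and dendrites. Together with refitted potassium accumulation, this restores tonic firing in a Purkinje model. Sweep its length both ways at 150 Ω·cm, holding distal densities and any potassium accumulation fixed. Then sweep accumulation without it, omitting the compartment if that restores everything. Should neither sweep work, tune both together or retain more compartments. Accept only a reduction that keeps every mode.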